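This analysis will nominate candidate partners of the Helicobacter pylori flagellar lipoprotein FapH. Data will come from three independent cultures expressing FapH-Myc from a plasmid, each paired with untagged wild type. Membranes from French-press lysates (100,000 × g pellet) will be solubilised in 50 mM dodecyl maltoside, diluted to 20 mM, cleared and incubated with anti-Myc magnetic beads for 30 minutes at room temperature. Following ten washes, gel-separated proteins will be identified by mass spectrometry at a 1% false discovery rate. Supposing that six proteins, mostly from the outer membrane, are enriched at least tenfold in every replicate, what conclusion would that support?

The most plausible route to a wrong list, despite clean controls, begins at solubilisation. If FapH-Myc remained in outer membrane fragments or shared micelles, the beads would collect its neighbours too. Untagged wild type accounts for proteins sticking to beads or antibody, but cannot reveal passengers that arrive only with the bait. Such passengers could be reproducibly enriched tenfold.

For this to explain the result, substantial membrane patches would have to survive extraction, clearing and ten washes. Dodecyl maltoside at 50 mM is about 2.5%, roughly 300 times its critical micelle concentration, and it remains more than 100 times above that threshold during binding. At ordinary membrane loadings, micelles should greatly outnumber protein complexes, making chance sharing uncommon. Outer membranes can resist mild detergent, so some fragments remain possible, but bulk carryover should bring a broad collection of abundant porins, adhesins and lipoproteins. A consistent set of only six argues against that, unless they prove to be simply the most abundant proteins in the membrane. Their location is not suspicious in itself, since genuine partners of an outer membrane lipoprotein would be expected there.

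A second possibility is that plasmid expression raises the abundance of some envelope proteins, increasing their background binding relative to wild type. That would require roughly tenfold induction of all six to account for the whole list, which is unlikely, although it could affect an individual hit.

The result would therefore support nominating the six proteins as candidate FapH partners that reproducibly and selectively co-purify with FapH-Myc from solubilised membranes. That meets the stated aim. It would not establish direct binding, a single shared complex or a flagellar function for any of them. Reciprocal pull-downs at native expression, with an unrelated tagged outer membrane lipoprotein for comparison, would be the natural next step.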